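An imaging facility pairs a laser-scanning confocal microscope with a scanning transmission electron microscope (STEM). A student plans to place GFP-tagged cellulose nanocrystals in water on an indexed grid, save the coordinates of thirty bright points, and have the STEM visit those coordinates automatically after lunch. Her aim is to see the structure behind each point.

**Why might accurate coordinates lead to empty film?**

The grid dries between instruments, which can pull crystals into new positions and clumps. Coordinate alignment cannot reverse their separate movements.

**Would drying before the confocal scan solve this?**

It would attach the crystals, but most of their usefulness as markers would go because dried GFP fluoresces weakly.

**What should she change?**

She should deposit them in about 1% gelatin, blot, scan promptly and dry without rinsing. Gelatin preserves spacing, position and fluorescence while allowing electron imaging. Matching patterns of neighbors will confirm whether it works on her instruments.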